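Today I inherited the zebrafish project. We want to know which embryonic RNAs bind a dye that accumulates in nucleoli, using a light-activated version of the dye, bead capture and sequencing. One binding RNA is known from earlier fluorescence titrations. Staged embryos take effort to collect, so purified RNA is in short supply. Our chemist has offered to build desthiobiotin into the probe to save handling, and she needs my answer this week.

Reads in this experiment arise when a diazirine, excited by UV, bonds to whatever RNA is nearby and the tag carries that RNA onto beads. Any weak attraction therefore counts, including one from desthiobiotin or its linker. With the tag built in, I could collect so many bystanders that the real partner disappears, while free dye still competes reassuringly.

So I'll decline her offer. Tagging afterwards may cost half my RNA, but extra material is no use if I cannot distinguish the target. I need a dye–diazirine with a little terminal alkyne, and its twin without the dye.

At the bench, I'll mix each with 5–10 µg of refolded RNA for 30 minutes and set aside an input fraction, f. Then come 15 minutes at 365 nm and an ethanol precipitation. Only now does the tag go in: 0.1 mM desthiobiotin azide with 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate, for one hour at 37 °C.

After reprecipitating and denaturing, I'll allow an hour on streptavidin. I'll wash twice with 1% SDS, twice with 50 mM NaCl buffer and twice with 500 mM NaCl buffer. Five minutes at 95 °C in 95% formamide with 10 mM EDTA will elute the RNA for column cleanup.

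My pilot will span 10–100 µM, with RT-qPCR of the known partner and two unrelated transcripts. I'll compute percent input as 100 × f × 2^(Ct_input − Ct_pulldown) and keep the dose that separates them best. I want next to nothing from the twin, and free dye should reduce only the partner. I can't skip this, since my reasoning rests on one ligand and riboswitch from bacteria.

Finally, I'll sequence triplicates against the twin, shortlist at log₂ fold change above 0.5 and adjusted p below 0.05, and validate by competition. If I keep rRNA in the libraries, messenger RNAs may be poorly covered.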